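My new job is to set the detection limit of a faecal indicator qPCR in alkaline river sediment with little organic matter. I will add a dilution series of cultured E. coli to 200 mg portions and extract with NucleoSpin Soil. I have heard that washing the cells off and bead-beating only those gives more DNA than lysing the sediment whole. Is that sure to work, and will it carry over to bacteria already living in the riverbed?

For freshly added cells, yes, separation recovers more intracellular DNA on average. Across materials, the gain is about fourfold for one gram-negative species, so whole lysis could leave me with a needlessly poor limit. For resident bacteria, nobody can promise it, as they may cling more tightly.

I must avoid the soil recipe that returns the solids, which recovers less than a hundredth in at least one sediment like mine.

I will mix each portion with 800 µL of 0.12 M Na2HPO4 (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone for two 5-minute periods, with 3 minutes on ice between. After 10 minutes at 500×g, I will collect the supernatant and repeat twice with 400 µL of buffer. The pool gets 30 minutes at 10,000×g, and only its pellet is bead-beaten. Spins stay at 4 °C.

Since the gain varies from lab to lab, I will compare triplicates against washed sediment lysed whole, measuring native 16S with a dilution for inhibition. If separation wins, I will set the limit with it.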